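A hasty reader takes a bright signal in a vesicle fusion assay to mean that many membranes have merged. Yet exchanging the fluorescent labels between the two vesicle populations can make it much dimmer, possibly because proteins transfer dye without fusion. Either arrangement can replicate well.

A narrow interval around a plant family's evolutionary age invites similar trust. Processing the same sequences differently can put the age far outside it, probably by altering the tree's relative branch lengths. Both measurements look secure because their repeats never varied the method. Consider this when booking our spectrometers.

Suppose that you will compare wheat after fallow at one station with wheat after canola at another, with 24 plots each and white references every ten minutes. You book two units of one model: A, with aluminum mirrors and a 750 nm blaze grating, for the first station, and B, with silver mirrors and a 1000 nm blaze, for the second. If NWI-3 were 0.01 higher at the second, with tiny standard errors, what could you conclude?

The optical build corresponds to the label arrangement or sequence processing, and your standard errors say nothing about it. You might declare the second crop drier, although a 2% error in the ratio of 970 to 880 nm reflectance would produce the whole gap. The bias could equally be hiding a larger gap.

These builds can give offset water indices despite white referencing, so your data could not separate station from instrument. Unlike rival labels or alignments, however, they can be calibrated against each other. Run A and B simultaneously over the same wet and dry plots, matching height, field of view, panel and smoothing. Add the mean of A minus B to B's values, or use Deming regression if the difference trends with the index. Verify on held-out plots, and interpret only a station difference exceeding the combined sampling and calibration uncertainty.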